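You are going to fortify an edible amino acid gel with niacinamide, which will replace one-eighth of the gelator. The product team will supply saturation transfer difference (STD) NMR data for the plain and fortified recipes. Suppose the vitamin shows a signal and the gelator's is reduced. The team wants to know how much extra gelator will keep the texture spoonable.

STD arises when molecules pick up saturation from the network and carry it into solution. In some amino acid gels, additives reduce the gelator's signal whatever happens to firmness.

1. Make a vitamin-free gel with seven-eighths of the gelator, so that concentrations match.
2. Compare initial STD slopes and dissolved gelator, because net displacement should leave more dissolved.
3. Run wet-gel carbon-13 cross-polarisation magic angle spinning to detect rigid vitamin, which may have joined the fibres.
4. Measure stiffness by rheology, since incorporation does not guarantee firmness. Add gelator only if the gel falls below target.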